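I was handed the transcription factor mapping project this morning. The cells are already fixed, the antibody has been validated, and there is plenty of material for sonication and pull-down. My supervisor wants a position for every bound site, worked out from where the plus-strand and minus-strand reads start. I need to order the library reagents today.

My first thought is Tn5 on the beads, since cutting near the protein ought to sharpen things. But what does my calculation need? It needs plus-strand starts on the left and minus-strand starts on the right. Sonicated fragments spanning the crosslink give me that. Tagmentation can put both kinds on both sides and favor longer fragments, so I would lose resolution.

I'll order ligation reagents. After shearing short and pulling down, I'll elute, reverse crosslinks, purify, end-repair, A-tail, ligate adapters and index by PCR. Each site will lie about halfway between the strand modes.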